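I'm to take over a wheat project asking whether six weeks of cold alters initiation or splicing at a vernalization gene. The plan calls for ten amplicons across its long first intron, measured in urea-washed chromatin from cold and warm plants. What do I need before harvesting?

I need tissue for total RNA too. A flat chromatin ratio would tempt me to say "only initiation", yet that fraction can fail to show faster splicing. Whether wheat behaves this way is unknown.

My first plot will be warm total RNA, calibrated against genomic DNA. If it drops toward the 3' end, lariat decay is faster than elongation, and at unchanged speeds a climbing cold/warm total ratio means splicing slowed. Otherwise I must allow for nascent and lariat gradients cancelling. Either way, I'll fit both fractions together with a lariat term, leaving its chromatin weight free.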